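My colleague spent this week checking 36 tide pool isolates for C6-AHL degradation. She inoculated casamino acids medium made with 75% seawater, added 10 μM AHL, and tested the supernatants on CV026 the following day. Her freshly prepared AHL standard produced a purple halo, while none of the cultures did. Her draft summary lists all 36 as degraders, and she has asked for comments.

The AHL spent a day in seawater casamino acids medium, while her standard did not. That medium can abolish the halo without cells, so these blank wells do not establish degradation. She should grow the isolates as before, pellet and wash 0.5 mL of each, and resuspend the cells in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL. After overnight shaking at 30°C, she can retest the supernatants, counting halo loss only if the pH is below 7.5 and identically incubated cell-free buffer with AHL gives clear purple.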